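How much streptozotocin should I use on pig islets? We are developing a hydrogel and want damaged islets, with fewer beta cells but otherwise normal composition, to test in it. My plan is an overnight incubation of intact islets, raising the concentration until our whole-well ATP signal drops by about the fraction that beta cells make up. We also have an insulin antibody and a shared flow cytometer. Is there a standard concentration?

I would not trust a standard dose, and ATP cannot tell you which cells you lost. Even in mouse islets, GLUT2-mediated uptake gives only a slim margin: over 16 hours, roughly 1 mM is selective, while 1.5 mM kills practically everything. That guidance is based on little data and sets no threshold for pigs, where a selective dose may not exist. Cytokine cocktails also hit non-beta cells.

Test rested islets with vehicle and closely spaced doses of fresh drug, starting with 0.5, 1.0 and 1.5 mM and extending upward if nothing happens. Look for disintegration, then trypsinise and add back the supernatant to capture detached dead cells. Stain with a bright fixable viability dye, followed by intracellular insulin antibody.

Ignoring debris, score cells as living beta, living non-beta or dead. Divide each living count by the total, including dead cells, and divide that fraction by the matching vehicle fraction. Counting beads will reveal unequal recovery. You want a reduced beta result with a non-beta result of about one. If both decline, back off.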